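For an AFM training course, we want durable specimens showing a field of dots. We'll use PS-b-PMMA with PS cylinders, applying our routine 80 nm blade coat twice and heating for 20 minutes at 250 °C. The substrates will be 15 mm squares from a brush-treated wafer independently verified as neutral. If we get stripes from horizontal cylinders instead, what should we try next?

Most people would first suspect a substrate that attracts one block, but your neutrality check answers that.

I would look at the interruption in building the film. A boundary left by processing needs to last only until ordering starts in order to influence it. Once formed, the structure restricts molecular movement, so it may remain long after the boundary has gone.

Your interruption falls between the two passes, and for PS cylinders under these conditions the outcome is known: double coats lie horizontally, although a single coat of the same thickness stands vertically. Stripes could easily persuade you to replace a polymer that would do the job, or to spend days on longer bakes with no assurance of improvement.

Change the number of coats first. Successive coats apparently microphase-separate before they become one film, and the orientation selected then can survive your entire anneal.

Raise the concentration and adjust blade speed until one pass measures 160 nm, keeping the substrate and heating unchanged. Anneal it beside a double coat and a lone 80 nm coat, which will help distinguish how a thin layer orders from what happens when two join. The thick single coat should give your dots. Confirm in cross-section that they are the ends of upright cylinders, then make the course specimens that way.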